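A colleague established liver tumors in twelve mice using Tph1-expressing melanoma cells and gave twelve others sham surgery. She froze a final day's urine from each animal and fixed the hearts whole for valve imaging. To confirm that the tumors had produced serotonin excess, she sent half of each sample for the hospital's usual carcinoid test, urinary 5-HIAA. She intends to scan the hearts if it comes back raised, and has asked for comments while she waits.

This rule could discard a working model. In such mice, 5-HIAA can remain close to sham levels even as the tricuspid and pulmonary valves enlarge. She should measure unconjugated serotonin in the remaining 24-hour urine by HPLC with electrochemical detection, and creatinine in the same samples. She should then compare ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] with her shams and scan the hearts whatever the hospital reports. Experience differs between laboratories, so she should check in her own animals that the ratio separates the groups and rises with right valve volume.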